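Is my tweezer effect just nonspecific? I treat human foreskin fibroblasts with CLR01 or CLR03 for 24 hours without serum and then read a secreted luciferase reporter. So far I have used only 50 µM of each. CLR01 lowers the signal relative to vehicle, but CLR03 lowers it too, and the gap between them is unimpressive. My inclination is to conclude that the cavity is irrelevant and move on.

That conclusion is premature, because the two signals may have fallen for different reasons. Fibroblasts generally cope with 50 µM CLR01. CLR03, despite being the negative control, can cost them viability once it exceeds about 16.7 µM in your conditions. You may therefore be comparing real inhibition with a well of sick cells.

Repeat the exposure with both compounds at 5, 15, 20, 30 and 50 µM, and measure MTT and nuclear number along with luciferase. Decide beforehand that a usable dose must retain 90% of vehicle viability. Where CLR03 starts to hurt is poorly established, so trust your own curve.

If cell number and luciferase drop together with CLR03, suspect toxicity and move down. Dividing by cell number will not rescue those wells, since stressed survivors may secrete differently.

Then examine equal doses that pass for both compounds. Inhibition by CLR01 beside a vehicle-like CLR03 signal supports a role for the cavity. Higher CLR01 doses can still be measured against vehicle, but an effect seen only there leaves the cavity question unanswered.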